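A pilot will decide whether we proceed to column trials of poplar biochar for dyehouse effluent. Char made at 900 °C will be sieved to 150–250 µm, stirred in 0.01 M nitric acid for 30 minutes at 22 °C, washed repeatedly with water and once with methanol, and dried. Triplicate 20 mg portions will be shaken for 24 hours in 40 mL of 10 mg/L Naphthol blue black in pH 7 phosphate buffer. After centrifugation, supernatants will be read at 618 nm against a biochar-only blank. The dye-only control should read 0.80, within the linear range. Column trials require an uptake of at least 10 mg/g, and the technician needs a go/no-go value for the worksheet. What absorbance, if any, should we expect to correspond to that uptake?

Each flask starts with 0.40 mg of dye, and 10 mg/g on 20 mg of char means removing 0.20 mg, exactly half. That would halve the absorbance, provided lost colour means dye taken up and the remaining dye absorbs as it did before.

Starting with the char, could your pretreatment leave something that attacks the dye? Hot, concentrated nitric acid oxidizes carbon, but 0.01 M for half an hour at 22 °C should mainly remove ash. The water washes remove acid and nitrate, and drying removes methanol. Leftover alkalinity could shift the dye's colour, but you have washed the char and buffered the solution.

Once in the flask, the dye could stick to the walls, precipitate or be chemically changed. It is a soluble, sulfonated dye at low concentration, so the first two are unlikely, and a control reading 0.80 would argue against losses unrelated to the char. Char made at 900 °C can pass electrons to azo bonds, which makes me pause, since cleavage would also remove colour. But you add no reductant or oxidant, and an aerated, neutral suspension is a poor setting for sustained azo reduction. I see no grounds to predict substantial bleaching or coloured products.

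At the centrifuge, fines could stay suspended and raise the reading. Sieving and washing limit them, and your biochar-only blank accounts for those made by shaking, along with any leached colour. Phosphate may compete for sites, and 24 hours may fall short of equilibrium, but those affect how much uptake you get without changing the conversion. The remaining 5 mg/L is within the linear range.

I am confident you should expect 0.40. Put go on the worksheet for a mean blank-corrected absorbance of 0.40 or less at 618 nm, and no-go above that.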